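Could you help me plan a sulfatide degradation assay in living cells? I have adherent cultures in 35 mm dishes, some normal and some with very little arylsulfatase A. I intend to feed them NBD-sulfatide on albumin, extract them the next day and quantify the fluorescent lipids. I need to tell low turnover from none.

Done that way, slow turnover could be scored as absent, because albumin brings in little sulfatide and the products mostly escape the cells. Exploit the lipid's negative charge, as in DNA transfection. Per dish, dissolve 5 nmol in 1.5 µL methanol, mix with 1.5 µL FuGENE HD, and add to the culture. Load for 6 hours, wash, and chase for 18. Then measure products in the chase medium by C18 extraction and thin-layer chromatography. Uptake may rise three- to fourfold, but evidence is narrow, so compare loading and viability with albumin yourself.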